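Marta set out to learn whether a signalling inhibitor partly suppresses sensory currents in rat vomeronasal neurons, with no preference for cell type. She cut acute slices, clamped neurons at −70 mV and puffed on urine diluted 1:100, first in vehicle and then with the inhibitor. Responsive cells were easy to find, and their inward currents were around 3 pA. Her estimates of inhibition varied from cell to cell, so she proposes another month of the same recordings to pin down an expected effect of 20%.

Marta should try a different stimulus before spending that month. A fifth of her response is about 0.6 pA, comparable to recording noise, so additional cells will each supply another unreliable ratio. A more negative holding potential would help only modestly.

In mouse slices, 17β-estradiol 3,17-disulfate (E1050) can evoke roughly 500 pA in responsive neurons, turning the same block into about 100 pA. The evidence is limited to a few cells from genetically altered mice, and it does not establish what rats will do. She should run a pilot in her own animals, with her own internal solution, as follows.

She should dilute a DMSO stock to 10 nM in extracellular solution on the day and keep the vehicle equal across solutions. She should target apical V1R neurons and expect many failures, since even in mice the responders range from about a tenth of cells to under one percent. Calcium imaging may shorten the search. Holding at −70 mV, she can begin with focal 5 s pulses and look for a current that peaks at about 5–6 s and decays over several seconds.

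If the currents are large, repeated vehicle pulses will show the recovery interval, the rundown and the coefficient of variation (CV). She should choose n pulses per condition so that CV × √(2/n), the approximate standard error of the block, stays below about 0.07. She can then calculate 1 − I(drug)/I(control) against each cell's own control, because amplitudes differ greatly between cells, and confirm recovery on washout.

Her conclusions would apply to steroid-responsive apical neurons and would say nothing about basal V2R cells. Any IC50 should be called apparent unless she tests direct channel block separately. If rats give no large responses, she cannot assume that another single ligand will, and must measure its amplitude first.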